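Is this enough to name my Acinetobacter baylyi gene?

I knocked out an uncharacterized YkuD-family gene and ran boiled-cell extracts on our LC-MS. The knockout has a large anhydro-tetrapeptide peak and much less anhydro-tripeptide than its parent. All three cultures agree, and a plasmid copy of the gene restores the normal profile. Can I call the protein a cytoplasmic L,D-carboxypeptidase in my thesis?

Best answer: You can't yet. Those fragments come from the wall, so losing a periplasmic L,D-transpeptidase that makes tripeptide stems there gives the same shift, and it complements just as well.

Search your runs for UDP-MurNAc-tetrapeptide, which should accumulate if cytoplasmic trimming has failed. Then profile muramidase-digested sacculi, where loss of 3-3 cross-links and tripeptide stems indicates a transpeptidase. Finally, delete the importer gene ampG in both strains and compare cells and supernatants. The anhydro-tetrapeptide difference should disappear if your enzyme is cytoplasmic and persist if it acts before import.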